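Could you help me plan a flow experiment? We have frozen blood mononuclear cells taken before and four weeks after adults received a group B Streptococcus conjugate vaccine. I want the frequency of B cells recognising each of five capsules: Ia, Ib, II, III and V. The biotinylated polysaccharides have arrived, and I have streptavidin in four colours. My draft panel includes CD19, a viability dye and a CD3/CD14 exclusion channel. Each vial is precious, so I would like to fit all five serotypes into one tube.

The essential addition is a Siglec-9 block. Your capsules are sialylated, and some B cells appear to capture them through Siglecs. Neither your exclusion channel, a streptavidin decoy nor two-colour labelling removes those cells.

1. Give each serotype a unique colour pair, leaving the sixth pair empty to measure background.
2. Assemble each colour separately at a 4:1 polysaccharide-to-streptavidin molar ratio. Quench with 28 µM biotin and spin at 2,500 × g for five minutes.
3. Apply viability dye with Fc block, then surface antibodies, each for 20 minutes on ice followed by washing.
4. **Add unlabelled anti-Siglec-9 at 10 µg/mL.** Timing is not established, so try 15–20 minutes on ice without washing.
5. Reserve a no-probe control. Stain the rest with probes at around 2.5 µg/mL for 30 minutes on ice, then wash.
6. **Count cells carrying exactly their assigned two colours.** List cross-reactive cells separately.

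Support for this block is thin, so first test spare cells with and without it. You want fewer cross-reactive cells and preserved single-serotype populations.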